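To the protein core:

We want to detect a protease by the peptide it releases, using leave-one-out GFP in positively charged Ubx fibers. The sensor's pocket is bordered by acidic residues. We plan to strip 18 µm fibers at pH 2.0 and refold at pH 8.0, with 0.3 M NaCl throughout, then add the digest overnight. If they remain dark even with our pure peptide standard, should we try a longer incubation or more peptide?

Reply:

Your plan uncovers a binding site right beside a large charged surface. Such surfaces offer so many small attractions that they can rival an intended partner. When RNA is loaded into vesicles held on beads, for example, the beads themselves take up RNA and obscure the result.

Your scaffold probably captures the sensor itself. On neutralization, the acidic border of the vacant pocket appears to settle against Ubx and close the entrance. An active protease would then look inactive, and adding time or peptide would leave that attraction in place.

We would change the salt first. This sensor regains its response when 1.0–1.25 M NaCl is present for both stripping and refolding, whereas even 0.5 M is too little. Start with new fibers, strip in 100 mM glycine-HCl at pH 2.0, and give three washes in 100 mM sodium phosphate at pH 8.0, all with 1.25 M NaCl. Avoid 1.5 M, which leaves high background. Before trying digests, confirm that 120 µM standard, incubated overnight, gives brighter fibers than buffer alone.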